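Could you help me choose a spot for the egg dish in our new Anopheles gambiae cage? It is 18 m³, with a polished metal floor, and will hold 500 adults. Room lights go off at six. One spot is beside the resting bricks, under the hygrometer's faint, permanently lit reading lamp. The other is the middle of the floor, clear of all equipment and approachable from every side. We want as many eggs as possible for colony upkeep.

Think about what will distinguish the dish from its surroundings at the hour when it is used. Where a small target sits in a broad expanse that resembles it, animals may accept the expanse, and easy access to the target does little to help.

In the middle of your cage, the dish would be an unlit patch amid several square metres of polished metal. Females often lay on the floor under those conditions, probably because they take it for water. You would lose those eggs, and might conclude that the colony mates badly in its new home.

Choose the spot by the bricks. It is close to where females rest, and a dim light on the dish through the night is the recommended practice in such cages, although it rests on experience in one facility. The lamp must actually single out the dish, which a general glow won't do. Angle it onto the wet paper, shade it so that little reaches the metal, and confirm that it runs cool and stays on after six. There is no established brightness, so start with the least that makes the dish visibly stand out. Set the dish there before dusk, two to three days after feeding, and look over the floor for eggs when you collect it.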